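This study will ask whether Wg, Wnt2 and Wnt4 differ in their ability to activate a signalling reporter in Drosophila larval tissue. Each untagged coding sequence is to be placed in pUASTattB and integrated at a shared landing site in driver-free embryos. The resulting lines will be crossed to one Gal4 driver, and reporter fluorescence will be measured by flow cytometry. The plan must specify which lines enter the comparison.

All three constructs and a harmless control will instead be built in pJFRC81-Insulated-GGA at ZH-86Fb, where every fly Wnt yields lines. In pUASTattB, these three can kill injected larvae or pupae without a driver, a loss that larger injections, diluted DNA and cooler rearing do not overcome. Basal promoter activity is the suspected reason, but line recovery justifies the choice whatever the mechanism.

As laboratories differ, with some getting functional Wg lines from pUASTattB, our first analysis will be of survival. For 200 to 300 embryos per construct, we will tabulate larvae, pupae, adults and founders. A construct with no founders and far greater larval or pupal mortality than the control will be redesigned.

Each line will be assessed for homozygous viability and for expression with and without Gal4. The Wg line will need balancing, so every comparison will use one transgene copy. Fluorescence will be expressed relative to the control, with independent crosses as replicates.

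Only verified lines sharing the insulated vector and ZH-86Fb will enter the cytometry analysis.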